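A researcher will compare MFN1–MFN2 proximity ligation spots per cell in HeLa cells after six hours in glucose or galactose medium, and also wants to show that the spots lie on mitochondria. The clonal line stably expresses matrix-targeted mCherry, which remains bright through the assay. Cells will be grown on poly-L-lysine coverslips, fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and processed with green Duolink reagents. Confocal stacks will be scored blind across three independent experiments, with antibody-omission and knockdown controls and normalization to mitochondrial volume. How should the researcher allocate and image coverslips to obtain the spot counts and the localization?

The allocation depends on whether one coverslip can supply both measurements. The green ligation product emits near 520 nm and mCherry near 610 nm, so sequential excitation at 488 and 561 nm separates them well. Triton at 0.1% might release a soluble matrix protein from poorly fixed cells, but this marker stays bright through the assay. Separate coverslips with a mitochondrial stain would therefore add nothing, and each cell's spots need to be matched to its own mitochondria anyway.

Next comes resolution. An amplified spot appears several hundred nanometres across, about the width of a mitochondrion, whereas the outer membrane lies only tens of nanometres from the matrix. That offset is too small to separate a genuine spot from the mCherry signal, although spots may sit at a tubule's edge. The images can support localization to mitochondria, without identifying a particular membrane.

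Galactose could lengthen the network or change its volume, but six hours is only about a quarter of a HeLa cell cycle, so large changes in mass are unlikely, and the planned normalization covers modest ones. Chance overlap matters more. Allowing 0.3 µm around a tubule 0.5 µm wide multiplies its cross-section nearly fivefold, so mitochondria occupying a tenth of the cytoplasm could capture a third or more of randomly placed spots. The observed fraction needs that baseline, which the same stacks provide.

The researcher should use the same coverslips for counts and localization, with two per medium in each of the three experiments and the planned controls processed alongside. Acquire sequential green and red stacks through whole cells at roughly 0.3 µm steps with fixed settings, choosing about thirty cells per condition from the red channel. Report spots per cell, spots per mitochondrial volume and the fraction on mitochondria, treating experiments as the replicates. The one precaution is to compare that fraction with spots randomized within each cell's cytoplasm. I am confident that this single set will answer both questions.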